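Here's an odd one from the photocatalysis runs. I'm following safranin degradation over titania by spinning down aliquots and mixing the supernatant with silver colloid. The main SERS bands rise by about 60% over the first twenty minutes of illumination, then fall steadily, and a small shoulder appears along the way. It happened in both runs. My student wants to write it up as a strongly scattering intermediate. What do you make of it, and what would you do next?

I wouldn't claim an intermediate yet. The main bands themselves are rising, which more likely means SERS isn't tracking concentration. Safranin is cationic, so without added salt it probably controls how the silver aggregates. Excess dye can give poorly enhancing aggregates, so the signal may climb as dye disappears, peak, then fall. Too much safranin can also absorb the laser and scattered light, and changes in pH or dye desorbing from titania could raise the signal too. The shoulder may be a real product, but that wouldn't show it causes the rise.

I'd do the following:

1. Measure supernatant absorbance near 520 nm at each time point. If it falls while SERS rises, suspect the assay. If both rise, suspect desorption, and equilibrate for 30 to 60 minutes in the dark before illuminating.
2. Dilute the time-zero supernatant two-, five-, ten- and a hundredfold, and mix each with fresh colloid. If dilution increases the signal, you've reproduced the effect without photochemistry. If the colloid's long-wavelength extinction band strengthens too, aggregation is the likely cause. Rerun the series diluted into the linear range, with fixed pH and aggregation time. Read each aliquot at two dilutions, since one intensity can lie on either side of the peak.
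3. Run titania with dye in the dark, dye alone under light, and illuminated titania without dye. Spike that last supernatant with safranin to reveal matrix effects.

If the shoulder appears in diluted fresh dye, it probably reflects surface coverage or orientation. If it appears only after illumination, take the 0, 20 and 60 minute samples to LC-MS. A product that grows and decays with the shoulder would give your student a defensible case.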